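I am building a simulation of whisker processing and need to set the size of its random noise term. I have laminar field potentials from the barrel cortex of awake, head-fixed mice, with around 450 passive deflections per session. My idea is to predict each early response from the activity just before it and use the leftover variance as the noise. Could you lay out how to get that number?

A quick estimate would make your simulation too noisy. Describing cortical state by the customary 1–5 Hz power fraction, a habit from anesthetized work, can leave about a third of the predictable variance in the residuals. Waking states also differ at much higher frequencies, so fit the band for every session.

1. Set aside 30% of trials. On one layer 4 channel, reduce the first 25 ms of each response, minus onset voltage, to two principal components.
2. Calculate level as mean voltage over the final 10 prestimulus milliseconds minus the mean from 1000 to 200 ms before onset.
3. From the preceding two seconds, calculate power(a–b Hz) / power(1–50 Hz), trying several values of a from 1 Hz and sweeping b from 5 to at least 40 Hz.
4. Predict component weights from level and ratio, choosing the band by five-fold cross-validation within the training trials.
5. Measure residual variance on the reserved trials, for both the chosen band and 1–5 Hz.

Treat the tuned residual as an upper estimate of noise, since unmeasured influences and recording noise remain in it.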